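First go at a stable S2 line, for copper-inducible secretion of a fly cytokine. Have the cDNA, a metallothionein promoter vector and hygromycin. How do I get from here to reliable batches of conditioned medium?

I'd make a polyclonal hygromycin-resistant pool, freeze it early, and induce each batch from low-passage cells. Allow about six weeks.

- Clone the cDNA with its own signal peptide, or fuse the mature sequence to the BiP signal. Add a tag clear of any processing site. Unless your vector carries resistance, you also need pCoHygro.
- Test secretion transiently first, blotting both medium and cells.
- Transfect about 3 million cells per six-well dish well with expression and resistance plasmids at 19:1, using calcium phosphate or a lipid reagent. Grow at 25°C in Schneider's medium with 10% serum.
- After two or three days, add 300 µg/ml hygromycin, renewing every four or five days for three to four weeks. Untransfected controls should die. Keep cells dense, since sparse S2 cultures struggle.
- Freeze ten or more vials, and thaw a fresh one every two months, as expression drifts.
- Induce at 2 to 4 million cells/ml with 500 µM copper sulphate, without hygromycin. Harvest after three days, spin, filter through a low-binding 0.22 µm membrane, and store single-use aliquots at −80°C.

Titrate each batch in an activity assay against a reference aliquot. Copper carries over, so use medium from induced parental cells as your control, and dialyse if your target cells are sensitive. If the cytokine sticks to cells or matrix, as Unpaired does, adding heparin helps release it.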